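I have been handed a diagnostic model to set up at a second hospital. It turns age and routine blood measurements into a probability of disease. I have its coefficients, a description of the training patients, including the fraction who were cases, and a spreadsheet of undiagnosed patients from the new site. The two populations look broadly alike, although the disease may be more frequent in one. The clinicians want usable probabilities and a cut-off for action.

What I most need is missing from the spreadsheet: prevalence measured by confirmed diagnoses.

Could I infer it from the scores? Expectation-maximisation (EM) and confusion-matrix inversion assume that cases and non-cases each keep the same predictor distributions across hospitals. Looking broadly alike is too weak a guarantee. If their mean scores are 0.3 apart, an unrelated shift of 0.03 passes for ten percentage points of prevalence. Simple averaging avoids that amplification but leans towards the training prevalence. I cannot depend on any of them, so this is my plan.

1. I will restrict use to the ages covered in training, since no prevalence correction repairs poor ranking.

2. I will get prevalence π from recent, representative laboratory records, or have random or consecutive eligible patients tested regardless of score. A 95% margin d needs n = 3.84π(1 − π)/d² patients. Planning with π = 0.5, I should request about 400 for ±5 points.

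3. Until results arrive, I will mark the probabilities as uncalibrated, use their mean as a rough guess, and see whether decisions change across plausible prevalences. EM can serve only as a sensitivity analysis. Bootstrapping it would not expose bias from site differences.

4. With training prevalence t, I will turn each prediction p into q using logit(q) = logit(p) + logit(π) − logit(t), where logit(x) = ln[x/(1 − x)].

5. I will compare calibration plots and deviance before and after on confirmed patients, ideally held out. If calibration stays poor, I will refit the intercept and slope on logit(p), or retrain.

6. I will set the cut-off with the clinicians using local results, because an imported one can unbalance sensitivity and specificity.

The evidence behind this caution is narrow, mainly simple dengue models in Southeast Asia. Comparing EM with my confirmed estimate will indicate how it fares here. That estimate has sampling error too, and needs seasonal updating.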